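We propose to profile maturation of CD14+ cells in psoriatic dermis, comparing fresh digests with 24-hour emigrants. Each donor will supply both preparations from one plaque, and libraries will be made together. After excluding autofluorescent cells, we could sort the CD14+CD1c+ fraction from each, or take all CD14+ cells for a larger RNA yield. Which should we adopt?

Differences between donors would be the usual objection, but the pairing deals with them. My concern is that the two harvests may sample different parts of the population. When the sampled part moves, its peculiarities get credited to the whole. A shortened DNA replication origin can look stronger simply because the deletion brings the measured site nearer the peak of its signal.

Here, migration may move the measurement from a mixture onto one component. In healthy dermis, the CD14+ emigrants can be essentially all CD1c+ dendritic cells, with CD1c− macrophages left behind. The broad gate would then report enrichment of dendritic transcripts as induction, however much RNA it yielded.

I favour sorting CD14+CD1c+ cells from both preparations. However, laboratories disagree even about healthy skin, and inflamed tissue may differ, so please budget for a pilot. Digest the dermis after migration to see whether CD1c− cells remain there while being scarce among emigrants. Culture freshly sorted subsets for 24 hours to test whether negatives acquire CD1c, and count the double positives before fixing the biopsy size.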